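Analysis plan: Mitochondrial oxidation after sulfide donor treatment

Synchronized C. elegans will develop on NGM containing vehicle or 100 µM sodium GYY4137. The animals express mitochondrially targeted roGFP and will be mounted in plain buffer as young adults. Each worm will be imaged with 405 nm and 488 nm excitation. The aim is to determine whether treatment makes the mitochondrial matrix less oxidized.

The groups will be compared directly, with treatment continuing until mounting. GYY4137 can mimic superoxide suppression when it quenches MitoSOX Red in shared agar. Our reporter is made inside the animal, so the plates hold no probe to lose, and neither donor withdrawal nor a plate compatibility test is required.

We will subtract background in each channel, calculate each worm's 405/488 ratio, and compare group means across independent cultures. Standard oxidized and reduced controls will define the sensor's range. A lower ratio will indicate a more reduced matrix, without specifically measuring superoxide.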